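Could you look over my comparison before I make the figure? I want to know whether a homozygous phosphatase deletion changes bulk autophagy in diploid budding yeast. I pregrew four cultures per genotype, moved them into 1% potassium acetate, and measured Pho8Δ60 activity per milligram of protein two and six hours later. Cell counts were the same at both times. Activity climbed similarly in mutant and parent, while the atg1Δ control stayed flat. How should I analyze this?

Calculate each culture's increase from two to six hours, then compare genotypes with Welch's t-test and give the confidence interval. If they are indistinguishable, report no detectable effect in acetate.

Similar readings can mislead when cells are multiplying quickly in rich medium, since growth dilutes the activated reporter and buries modest differences in background. That situation calls for a hydroxyurea arrest. Your counts held steady in a medium with no nitrogen source, so the enzyme was already free to build up. Go ahead and make the figure from these data.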